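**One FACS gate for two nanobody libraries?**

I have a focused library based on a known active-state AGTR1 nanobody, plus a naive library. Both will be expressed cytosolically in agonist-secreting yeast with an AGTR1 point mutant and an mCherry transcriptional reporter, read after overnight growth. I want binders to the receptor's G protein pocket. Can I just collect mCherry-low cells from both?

**Best answer**

No, and you should decide for each library separately. Pocket binding doesn't imply low mCherry. A related set of cytosolic active-state nanobodies makes this AGTR1 mutant's agonist response roughly two to ten times stronger, sometimes more, with no rise at rest. Improved delivery of receptor to the surface is a possible reason. By contrast, AD101 binds the active adenosine A2A receptor and wipes out its response.

For the focused library, let the parent choose the gate. Express it and an irrelevant nanobody separately under your screening conditions, and measure density-corrected mCherry without agonist and at intermediate and maximal levels. Sort high if the parent increases the signal and low if it decreases it. With no shift, make sure the nanobody is expressed and the strain responds, then keep both ends.

That test won't tell you how unrelated nanobodies behave. For the naive library, collect high and low cells into different tubes, discard low clones that have lost receptor or reporter, and retest candidates from both.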